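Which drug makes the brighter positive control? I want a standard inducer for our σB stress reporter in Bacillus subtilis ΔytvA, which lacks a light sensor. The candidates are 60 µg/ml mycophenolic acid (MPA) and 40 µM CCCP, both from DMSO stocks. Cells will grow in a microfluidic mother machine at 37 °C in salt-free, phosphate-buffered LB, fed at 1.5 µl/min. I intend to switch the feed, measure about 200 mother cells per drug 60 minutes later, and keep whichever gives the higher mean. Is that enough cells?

Most people would start with one shared snapshot, as you propose, but no number of cells will make it a fair comparison. In your strain, medium and device, MPA raises the reporter about ten times more slowly than CCCP. It needs roughly three hours to reach half-maximum and then stays high. CCCP gets halfway within half an hour and later fades. An early picture misses most of the MPA response, while a late one misses the CCCP peak.

Spend one run finding the two scoring times.

1. Send dye through the tubing and note when it reaches the cells. At your flow rate this can take nearly an hour, so your snapshot could show barely exposed cells. Call arrival time zero.
2. Let the cells settle into exponential growth without drug. Ten to twelve hours works.
3. Run MPA, CCCP and matched DMSO lanes together. Image every 10 minutes for at least 10 hours, recording elongation and an always-on reporter too.
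4. Discard dying or crowded lineages. This removes false single-cell spikes, although the means will hardly move.
5. Plot each lane's mean. Locate the early CCCP peak and the stretch where MPA flattens. As a first rule to try, average four to six frames once (signal − baseline)/(maximum − baseline) stays above 0.9. Six to eight hours is only a guess at that window, so keep recording if the curve is climbing.
6. If elongation slows or the always-on reporter rises, correct for reduced dilution by growth. Also test a ΔrsbP strain, which cannot relay energy stress to σB. Any rise remaining in it has another source.
7. If neither drug does anything, check the doses and delivery.

Then choose your control by comparing the CCCP peak with the MPA plateau, each against DMSO at the matching time.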